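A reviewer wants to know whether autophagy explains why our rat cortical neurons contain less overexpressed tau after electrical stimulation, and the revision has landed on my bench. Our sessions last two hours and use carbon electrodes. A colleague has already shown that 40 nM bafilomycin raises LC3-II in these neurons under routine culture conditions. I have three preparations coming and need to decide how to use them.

My first thought is to add the drug and see whether tau still falls. But that assumes the block survives stimulation, and my colleague never applied current. Stimulation can push LC3-II most of the way back to baseline with bafilomycin still present. I could end up dismissing a pathway that I had failed to close.

Each preparation therefore gets four groups of tau-expressing neurons: sham with vehicle (A), sham with bafilomycin (B), stimulation with vehicle (C) and stimulation with bafilomycin (D). Spare neurons will get empty vector and the same treatments, in case excess tau changes their behavior.

I will dose at nine, leave the medium alone, stimulate from one until three, and harvest everything at three. Lysis buffer must be ready beforehand, since any recovery time could let the markers climb back.

Alongside tau, I will blot LC3-II and correct it for loading. I will probe p62 too, although its change is likely to be smaller and easier to overlook. For LC3-II, B must exceed A. Then I will compare D with B and compute (D − C)/(B − A). If this is well under one relative to the spread among preparations, I have no verified block, and tau loss in D cannot establish independence from autophagy.

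I would then need to distinguish resumed degradation from reduced autophagosome formation, spoiled drug or damaged neurons. I would start with a viability assay and a lysosomal pH probe. I would also run current through bafilomycin medium without cells and see whether it still works on fresh neurons. A revised dose, lysosomal protease inhibitors or ATG7 knockdown might help, but none is an established fix, and each must be verified during stimulation.

The basis for this concern is narrow, and its mechanism is unsettled. If my ratio sits near one, I can answer the reviewer with the standard tau comparison.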